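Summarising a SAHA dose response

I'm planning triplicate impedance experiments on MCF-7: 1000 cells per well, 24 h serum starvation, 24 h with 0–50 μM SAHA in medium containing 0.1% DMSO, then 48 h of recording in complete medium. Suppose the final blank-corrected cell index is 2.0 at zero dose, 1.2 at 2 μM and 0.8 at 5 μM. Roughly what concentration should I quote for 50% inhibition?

If I picture myself as one of these MCF-7 cells, I first spend a day without serum and slow my cycling. Then SAHA enters, inhibits my deacetylases and, over hours, raises histone acetylation and p21. Depending on the dose, I arrest or begin to die. When complete medium replaces the drug, my acetylation falls back within hours, and I have two days to recover if I can. The final reading therefore reflects the lasting effect of a 24 h pulse, including any regrowth.

I also experience the DMSO, so I wonder whether it could account for some of the loss. At 0.1% for a day, it usually does very little to MCF-7. More importantly, as described, it is present at the same level in every well, including zero dose. To distort the curve it would have to change my sensitivity to SAHA substantially, which is unlikely at that concentration.

SAHA can also make me flatter and larger, so I might cover more electrode and give more impedance per cell. That could separate the result from one based on cell counts, although two days of recovery should lessen the effect. It doesn't undermine a value reported as inhibition of cell index.

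Turning to the numbers, half of the control value of 2.0 is 1.0. I have 60% remaining at 2 μM and 40% at 5 μM, so the crossing lies midway between them. On a logarithmic dose axis that is √(2 × 5), or about 3.2 μM, while linear interpolation gives 3.5 μM.

I would quote about 3 μM, described as the concentration that halves the cell index relative to vehicle, measured 48 h after a 24 h exposure. A fit to the full dose series should refine that figure without moving it much.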